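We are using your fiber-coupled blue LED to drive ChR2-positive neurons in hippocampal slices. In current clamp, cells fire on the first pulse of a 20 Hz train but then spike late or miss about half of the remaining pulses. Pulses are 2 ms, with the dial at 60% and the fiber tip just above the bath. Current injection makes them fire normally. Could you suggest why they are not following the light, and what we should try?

Most likely too little light is reaching the cells. ChR2 desensitizes during a train, so a marginal first response falls below threshold on later pulses. Normal firing with current injection suggests the cells are healthy.

1. Increase the light at the slice. A fiber above the bath loses irradiance as the beam spreads, so submerge the tip, if it is a bare fiber, to within about 0.5 mm of the cells. Clean the connectors and raise the dial. Measure the output with a power meter, aiming for about 5 to 10 mW/mm² at the tissue.

2. Lengthen pulses to 3 to 5 ms, backing off if doublets appear. Leave 20 to 30 seconds between trains for recovery.

3. Check expression. If bright light still gives small currents, choose more fluorescent cells or, with a virus, allow at least three to four weeks.

4. Consider channel kinetics. ChR2(H134R) closes slowly, especially at room temperature, so record at 32 to 34 degrees. If spikes fail on a sustained plateau, reduce the light or pulse width.

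The quickest check is to run the train in voltage clamp at -70 mV. Late photocurrents below what a 2 ms injection needs to trigger a spike point to light or expression. If 5 to 10 Hz works but 20 Hz still fails after these changes, try a faster opsin such as Chronos.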